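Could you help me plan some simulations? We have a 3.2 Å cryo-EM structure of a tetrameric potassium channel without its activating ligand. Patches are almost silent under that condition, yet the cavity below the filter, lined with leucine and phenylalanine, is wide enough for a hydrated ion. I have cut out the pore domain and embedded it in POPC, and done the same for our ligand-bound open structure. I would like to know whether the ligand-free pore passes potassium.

Take every position restraint off the protein before you measure current. A greasy cavity can shut by expelling water, but its inner helices may first need to draw together and turn hydrophobic groups inward. Holding the backbone at the cryo-EM coordinates prevents this, even with mobile side chains, so a closed pore can conduct like an open one.

For both structures:

1. Minimize, then let the cavity fill for 50 ns with backbone restraints of 1000 kJ/mol/nm².
2. Release them and run at least 200 ns without voltage, until cavity water, helix spacing, side-chain orientations and hinge hydrogen bonds settle.
3. Run five to ten free replicas of about 1 µs at 300 mV in 1 M KCl. Current is I = Ne/t, for N net crossings of charge e in time t.

Call the relaxed pore non-conducting if both water and current fall far below the open control. Any tightening should be small, repeatable and missing from that control, with the tetramer intact and no lipids inside. Even then, you have not proved that this is the physiological closed state.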